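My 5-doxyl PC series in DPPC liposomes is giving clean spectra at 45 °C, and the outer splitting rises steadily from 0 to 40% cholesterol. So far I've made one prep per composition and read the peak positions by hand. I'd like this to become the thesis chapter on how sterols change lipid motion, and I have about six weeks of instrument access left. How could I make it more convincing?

I'd spend the six weeks on independent repeats and on separating order from rate of motion. Your trend is what cholesterol should do, but the outer splitting grows both when chains become more confined and when they move more slowly. On its own it supports "more restricted", and a chapter on motion needs to say which.

Use the first two weeks to make three independent preps at 0, 10, 20, 30 and 40%, running them in random order on different days. Keep the label at 0.5 to 1 mol%, hydrate at 55 to 60 °C, and check that neither power nor modulation broadens the lines. Measure the temperature at the sample, because 45 °C is only four degrees above the DPPC transition. Adding 50 and 55 °C while each capillary is loaded is cheap and shows whether the trend survives further from it.

Start fitting your existing spectra now, using EasySpin's chili or NLSL with a MOMD model, which gives an order parameter and a rotational diffusion rate. Constrain the magnetic tensors with frozen spectra at low and high cholesterol, and refit from several starting values, since order and rate can trade off. If the rate stays poorly determined, report order alone. Script the peak picking too, and plot every prep. Intermediate compositions may contain two environments, so inspect the residuals there.

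In weeks three and four, add 14- or 16-doxyl PC at 0, 20 and 40% to show how the effect varies with depth. Use week five for a second sterol, such as ergosterol or lanosterol, if the chapter is to say "sterols", and keep week six for reruns. If time gets short, drop the extra sterol before the replicates.

Finally, the doxyl group is bulky, so describe fitted rates as the probe's motion. In fluid DPPC, cholesterol can order both probe and lipid at carbon 5, yet slow the probe while barely changing the native segment's correlation time. That may not hold everywhere, so check NMR relaxation data before saying the lipids themselves slow. Comparing your order trend with published deuterium NMR on DPPC/cholesterol gives you a label-free check without using any instrument time.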